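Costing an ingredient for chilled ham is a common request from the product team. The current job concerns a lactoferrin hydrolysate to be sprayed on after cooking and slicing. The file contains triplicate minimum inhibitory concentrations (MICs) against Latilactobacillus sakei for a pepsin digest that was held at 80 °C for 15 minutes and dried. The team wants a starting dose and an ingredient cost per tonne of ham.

1. Hold the costing until you have an unheated MIC. Heat inactivation can cut a digest's potency around twentyfold, making an affordable ingredient look too expensive. Lactoferricin tolerates heat, but other components may supply the activity.
2. Make fresh material, because that figure rests on too little evidence to serve as a correction factor. Incubate 5% (w/v) lactoferrin with pepsin at 3% of protein mass for four hours at pH 3.0 and 37 °C.
3. Gradually stir in 1 M NaOH until the pH holds at 8.0, which inactivates pepsin without heat. Freeze-dry everything, since fractionation can also lose activity.
4. Measure the MIC as starting protein, keeping the original endpoint. Include a salt-matched enzyme blank to detect reagent effects, and intact lactoferrin because it may work equally well for less money.
5. Use the new MIC to centre a dose range in ham, where broth potency may not hold. A dose of 1 mg/g equals 1 kg per tonne.
6. Multiply the effective dose in kg per tonne by the cost per kg of protein processed. Specify the pH stop in the quotation, because the dose depends on it.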